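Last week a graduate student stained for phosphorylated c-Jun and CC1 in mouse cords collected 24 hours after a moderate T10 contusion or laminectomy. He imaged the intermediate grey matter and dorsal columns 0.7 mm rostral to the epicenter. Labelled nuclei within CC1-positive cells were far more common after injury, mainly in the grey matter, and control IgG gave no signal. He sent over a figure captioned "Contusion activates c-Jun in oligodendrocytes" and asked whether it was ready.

The caption is premature. Grey matter neurons this close to a day-old contusion can become CC1-positive, so the activated cells may be neurons. Neither IgG nor laminectomy controls can exclude labelling that appears only with injury. The evidence for this is limited, and he should measure its extent himself.

Keeping the two regions separate, he should stain CC1, phosphorylated c-Jun and NeuN together in both groups to estimate f, the neuronal fraction of CC1-positive cells. His current rate equals f × N + (1 − f) × O, where N and O are the rates in those neurons and in oligodendrocytes, so it can climb while O stays flat. Large somata with large, pale nuclei also suggest neurons, even if injury has dimmed their NeuN.

Most importantly, he should require SOX10 alongside CC1 in grey matter, recalculate each mouse's rates by cell type, and see whether the effect remains. Until then, only the dorsal columns can support an oligodendrocyte claim, and the caption should call the grey matter cells unresolved and possibly neuronal.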